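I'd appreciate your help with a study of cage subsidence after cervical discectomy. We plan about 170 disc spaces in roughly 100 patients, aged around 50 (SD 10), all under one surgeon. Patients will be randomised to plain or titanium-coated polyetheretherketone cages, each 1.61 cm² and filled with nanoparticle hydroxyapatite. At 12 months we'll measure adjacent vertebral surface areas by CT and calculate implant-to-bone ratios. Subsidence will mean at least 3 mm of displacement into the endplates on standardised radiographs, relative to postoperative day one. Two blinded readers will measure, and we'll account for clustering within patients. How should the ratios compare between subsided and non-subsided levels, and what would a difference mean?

With cage area fixed at 1.61 cm², the ratio varies only with vertebral size. Endplates of roughly 3.5–5.5 cm² give ratios of about 0.46–0.29. At a given load, nominal contact stress is unchanged, but on a larger endplate the cage rests on weaker central bone, farther from the strong rim. Larger patients may also load it more.

Age could both enlarge endplates and weaken bone. However, enlargement is roughly a few percent per decade, against perhaps 15–20% variation among patients and levels. With an age SD of ten years, it should explain little of any sizeable difference, and adjustment is easy.

Measuring at 12 months could let remodelling after subsidence inflate the area. A 1 mm spur along a 20 mm edge adds 0.2 cm², shifting the ratio by only about 0.02. That matters only for a marginal difference, and excluding osteophytes from the outline limits it.

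Subsided levels should therefore have lower ratios on average, with considerable overlap. A difference that persists after adjustment for age, sex, level and coating would reasonably indicate that a cage small relative to its endplate is more prone to sink. It would support matching footprint to anatomy, although a single cage size cannot directly test the benefit of larger ones.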